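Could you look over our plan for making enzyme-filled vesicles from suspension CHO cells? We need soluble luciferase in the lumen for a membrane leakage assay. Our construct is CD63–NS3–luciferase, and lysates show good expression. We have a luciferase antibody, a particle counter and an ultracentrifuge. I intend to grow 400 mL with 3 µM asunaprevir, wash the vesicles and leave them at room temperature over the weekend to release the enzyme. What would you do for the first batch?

The change that matters most is to grow the main culture without asunaprevir. Cargo loaded under the inhibitor remains almost wholly tethered, and up to 72 hours at 22 or 37°C does not appreciably free it. Your enzyme would stay anchored even in a ruptured vesicle. Uninhibited cleavage appears slow enough to permit both sorting and release.

1. Transfect the cells and culture them in drug-free, serum-free medium at 37°C.
2. Set up two small controls. Give one 3 µM asunaprevir to mark uncleaved fusion. In the other, express unanchored luciferase, which should load negligibly.
3. Harvest at 48 hours. Perform differential centrifugation, iodixanol flotation and a PBS wash, all at 4°C.
4. Count the particles, then analyze them immediately or store them at −80°C. Regard the extent of cleavage as final.
5. Blot cells and vesicles for luciferase. Look for free enzyme at its own mass plus remaining tags, and fusion roughly 60 kDa higher, depending on construct and glycosylation. The inhibited sample should contain almost only fusion.
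6. Divide the free signal by the sum of free and fusion signals. Also calculate free signal per particle, because early cutting can produce a high cleaved fraction with little enzyme loaded.
7. Treat aliquots with proteinase K, with and without detergent. Enclosed enzyme should be digested only when detergent is present.

If free enzyme is scarce, change the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage may load more, although it also stops cutting after isolation.

This advice rests on blots of Cre from one 293 line, so treat your CHO batch as a pilot, with no established pass mark. Lower drug doses, withdrawal before harvest and prolonged dialysis are untested. Before adopting any of them, compare it with drug-free production and follow cleavage over time in an aliquot.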